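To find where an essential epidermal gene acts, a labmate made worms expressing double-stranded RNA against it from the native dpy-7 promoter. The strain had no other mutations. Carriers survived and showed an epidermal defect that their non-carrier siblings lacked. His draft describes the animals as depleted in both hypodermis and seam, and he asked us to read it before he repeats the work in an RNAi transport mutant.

A hairpin made in the hypodermis can silence that tissue strongly without visibly silencing the seam, even when systemic RNAi is intact. Contact between the tissues therefore does not justify the draft's claim, and the mutant may be unnecessary.

His promoter leaves a separate ambiguity. Native dpy-7 is weakly active in dividing seam cells, so it might cause knockdown there directly, although this is untested. Blocking transport would not fix that.

He should rebuild the construct as an intron-spaced hairpin under dpy-7syn1, stay in his present background, and anticipate a local effect. That expectation rests on sparse, qualitative evidence, and other labs' experience is mixed, so he needs his own control. He should express a GFP hairpin from the same driver in hypodermal and seam reporter animals, picking carriers with a red co-marker. Using exposures set for each tissue on non-carriers, he can grade signals as absent, reduced or unchanged.

Only if the seam dims does he need sid-1. Recovery in that mutant would indicate transport, while persistent silencing would suggest a leaky promoter.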